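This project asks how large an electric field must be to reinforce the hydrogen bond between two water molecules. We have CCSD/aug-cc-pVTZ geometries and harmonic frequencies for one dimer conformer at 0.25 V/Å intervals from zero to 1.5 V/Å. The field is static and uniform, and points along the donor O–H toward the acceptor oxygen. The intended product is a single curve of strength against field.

The primary outcome will be the binding energy, D(F) = 2E_water(F) − E_dimer(F). Contact length would hide the effect, since it stays nearly level over this range even as binding grows. The contact force constant describes curvature and cannot be assumed to follow well depth.

The essential new calculation is a single water molecule, optimized at every field with its dipole aligned. Reusing its zero-field energy would credit the hydrogen bond with stabilization that separated molecules also enjoy. All energies will be CCSD(T) values extrapolated to the basis set limit, and we will state that D includes deformation and reorientation costs.

The secondary outcome will be Δν = ν(F) − ν(0) for the donor stretch, assigned from its displacements and shown beside the monomer's shifts. We will plot Δν against D. A growing red shift should accompany stronger binding above about 0.5 V/Å, but around that value it can accompany slight weakening. We will therefore declare reinforcement only where D exceeds its zero-field value. The expected onset rests on coarse sampling, so our curve will determine it.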